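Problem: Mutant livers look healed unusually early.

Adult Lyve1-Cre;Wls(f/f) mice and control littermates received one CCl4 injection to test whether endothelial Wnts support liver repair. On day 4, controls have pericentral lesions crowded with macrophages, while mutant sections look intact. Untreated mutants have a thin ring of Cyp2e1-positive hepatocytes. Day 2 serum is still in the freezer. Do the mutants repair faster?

Likely cause: The mutants had little or nothing to repair. Cyp2e1 activates CCl4, so a thin ring suggests a small lesion. However, mice that lose endothelial Wls before dosing can escape detectable injury despite that staining.

Check: Assay the frozen serum for ALT/AST. Expect high values in controls and values near the vehicle baseline in mutants. Missing glutamine synthetase (GS) does not prove damage, because deletion alone removes it. Evidence for protection comes from few mice, so look for transient injury in a pilot with an earlier bleed. Test any other zonation mutant separately, since its injury may be merely reduced or unchanged.

Fix: Switch to Cdh5-CreERT2;Wls(f/f) mice and give CCl4 first, followed by three consecutive daily tamoxifen doses. Treat Cre-only controls identically, and include both genotypes without CCl4. Confirm similar ALT/AST rises on day 2, backed by histology and perivenous F4/80 staining on days 3–5. Only then compare GS, Cyp2e1 and E-cadherin domains around days 5, 7 and 15 as measures of repair.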